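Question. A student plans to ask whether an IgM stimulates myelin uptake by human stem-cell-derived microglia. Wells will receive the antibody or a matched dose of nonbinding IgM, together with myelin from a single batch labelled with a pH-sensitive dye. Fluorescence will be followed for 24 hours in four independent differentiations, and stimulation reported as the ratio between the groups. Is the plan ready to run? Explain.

Model answer. Uneven labelling between preparations is no concern, since all wells share one batch. The weakness is that the comparison group receives something whose inactivity is merely assumed. Whenever a reference treatment depresses a response, anything measured against it looks enhanced.

Here, a nonbinding IgM that reduced uptake would make an ineffective antibody appear stimulatory. Control IgM can do this over 24 hours in BV-2 cells and primary microglia, although the evidence is narrow. Whether it does so in stem-cell-derived cultures needs checking.

The plan is therefore not ready, because an isotype control cannot be taken to represent basal uptake. Each plate needs a third group containing cells, myelin and matched vehicle. The student should report antibody/vehicle, isotype/vehicle and antibody/isotype, with confidence intervals from the log ratios across differentiations. Stimulation requires an antibody/vehicle interval wholly above 1. The antibody/isotype interval then answers the separate question of whether that stimulation is specific.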